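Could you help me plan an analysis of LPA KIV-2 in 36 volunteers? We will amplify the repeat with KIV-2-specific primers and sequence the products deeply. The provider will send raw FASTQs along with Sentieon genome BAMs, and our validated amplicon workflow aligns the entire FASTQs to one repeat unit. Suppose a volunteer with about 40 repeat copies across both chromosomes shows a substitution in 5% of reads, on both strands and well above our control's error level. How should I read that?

I would read it as a variant carried by about two repeat copies.

A provider's alignment matters when reads are picked out of a genome BAM by position. Anything placed elsewhere is then lost before realignment, and that step is where KIV-2 exome analyses can lose accuracy if the provider's pipeline differs from the validated one. In your design, the primers select the repeat and the entire FASTQs go straight to one unit. The Sentieon files play no part, so there is nothing to gain from remapping to the genome.

Run your usual read quality checks, align to the unit, and call with the workflow's validated settings for low variant fractions. Check depth and base quality at the site as you normally would. Because all copies pile onto one reference unit, the variant fraction times the total copy number estimates how many carry the change. Here that is 0.05 × 40 = 2, assuming that the copies amplify about equally. Proceed with your standard workflow, and report the substitution as present in roughly two of 40 copies.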